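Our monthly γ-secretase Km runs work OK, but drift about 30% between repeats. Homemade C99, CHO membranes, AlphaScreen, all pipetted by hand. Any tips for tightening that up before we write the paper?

I'd start with the C99, because any error in its soluble concentration goes straight into Km. A 30% spread is fairly ordinary for this assay, so you are refining something that works. Use C99 straight after purification. Frozen aliquots, especially after a week or so, can keep a normal plateau yet scatter the low-substrate AlphaScreen points, probably because aggregates bridge the beads. Spin each prep at 100,000 g for 30 minutes and measure the supernatant the same way each time. Plot your existing Km values against batch and age first: drift or growing scatter with age suggests storage, while jumps between batches suggest quantification or prep quality.

Next, hold detergent and lipid constant, since both shift apparent Km. Use one pooled, aliquoted membrane batch at a fixed protein concentration, keep CHAPSO at your usual level (typically 0.25%) and balance the C99 buffer across all tubes.

Check once that product formation is linear with time after the initial lag at your lowest and highest substrate concentrations, with under 10% consumed. Prewarm the reactions, then start and stop them in the same order. Hand pipetting is fine with master mixes, low-binding tubes and transfers of at least 5 µL.

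For each curve, I'd run eight to ten concentrations in triplicate, from about 0.2 to 5 times Km if solubility allows, since a poorly defined plateau makes Km wander. Include inhibitor blanks across the range, matrix-matched Aβ standards and an aliquot of one frozen, pooled reaction. If that control moves between plates, look at detection or aging of the control. Standards miss the aggregation artifact, so also check that a low-substrate reaction dilutes proportionally, particularly before relying on frozen C99. Read samples promptly and convert counts to concentrations before fitting by nonlinear regression.

For the paper, do at least three independent runs within a week or two, each with a fresh C99 prep, with any conditions you're comparing side by side. Fit each run separately and report apparent Km for each product as mean and SD. If the spread persists, report it and express comparisons relative to each day's control.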